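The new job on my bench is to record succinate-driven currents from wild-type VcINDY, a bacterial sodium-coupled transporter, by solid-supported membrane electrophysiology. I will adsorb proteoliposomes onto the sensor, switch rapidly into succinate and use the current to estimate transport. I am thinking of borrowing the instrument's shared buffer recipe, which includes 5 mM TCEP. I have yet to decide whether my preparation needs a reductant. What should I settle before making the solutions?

TCEP needs a decision. At 5 mM it erases succinate uptake by cysteine-free VcINDY in liposomes. I cannot assume that the wild type responds likewise, but if it does, I would mistake tiny currents for poor protein.

If no reductant is needed, I will omit it. Otherwise, I will measure the final pH, then compare currents with and without neutralised TCEP at every stage that would contain it, matching pH, sodium and potassium and including protein-free sensors. Clear, equal currents mean I keep that dose. If TCEP shrinks them, I will lower it and retest.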